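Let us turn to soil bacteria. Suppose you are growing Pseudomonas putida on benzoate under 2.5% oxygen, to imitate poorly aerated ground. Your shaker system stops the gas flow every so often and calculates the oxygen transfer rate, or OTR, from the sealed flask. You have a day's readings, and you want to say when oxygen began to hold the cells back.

Pick the moment the curve flattens, and you could be hours late. With gas this lean, expect a broad shoulder. Headspace oxygen falls during each closure and slides downward as respiration builds, so the push into the liquid fades just when the cells need more. Instead, plot ln(OTR) against time and report where it leaves its straight line. The evidence across organisms is thin, and oxygen affinity may share the blame, so look at your raw oxygen trace and check that a fuller flask slows earlier.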